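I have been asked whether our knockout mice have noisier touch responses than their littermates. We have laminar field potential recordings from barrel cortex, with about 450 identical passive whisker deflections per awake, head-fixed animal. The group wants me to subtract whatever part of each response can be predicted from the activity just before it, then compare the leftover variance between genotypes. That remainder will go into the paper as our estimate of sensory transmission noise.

These mice were awake, so their cortical state shows up well above 5 Hz. The usual synchronization ratio, 1–5 Hz over 1–50 Hz power, comes from anesthesia and could miss about a third of what level and synchronization can predict. I would be calling that noise, and a genotype difference in arousal could pass for a transmission defect.

I will therefore fit the numerator band in each recording, after reserving 30% of trials. Using two prestimulus seconds, I will try several lower edges from 1 Hz and upper edges from 5 to at least 40 Hz. Winners in the twenties would be unsurprising.

Each ratio gets paired with onset level, the last 10 ms mean minus the mean from 1000 to 200 ms before onset. Together they predict two principal component weights of the first 25 ms of the onset-subtracted response. One layer 4 channel should suffice. Five-fold cross-validation within training picks the band.

Only then will I compare held-out residuals between genotypes, reporting the bands and calling the remainder unexplained variance.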